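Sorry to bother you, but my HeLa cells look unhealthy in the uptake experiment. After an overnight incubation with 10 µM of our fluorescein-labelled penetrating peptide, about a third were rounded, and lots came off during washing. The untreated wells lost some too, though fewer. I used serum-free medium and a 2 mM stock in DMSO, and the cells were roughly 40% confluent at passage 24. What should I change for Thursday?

Shorten the incubation to 1 to 2 hours, which is usually plenty for uptake. Since the untreated wells also lost cells, a night without serum at low density is probably much of the problem, with the peptide or the 0.5% DMSO adding to it. Passage 24 is unlikely to matter.

Seed for 70 to 80% confluence on Thursday, using poly-D-lysine if you're on glass, and keep the cells in complete medium until treatment. Try 1, 2.5 and 5 µM peptide, plus 10 µM for comparison, premixed in warm medium. Include untreated and 0.5% DMSO wells to separate solvent effects from peptide toxicity. If DMSO is responsible, make a 10 mM stock, or use water if the peptide dissolves.

Wash gently with warm HBSS containing calcium and magnesium, pipetting down the wall and never letting the wells dry. Look before and after washing to see when the damage happens.

Image live, since fixation can redistribute these peptides, and add propidium iodide to exclude leaky cells, which can look like excellent uptake. For flow cytometry, trypsinise to reduce surface-bound peptide.

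If you need overnight exposure, use 1 to 2.5 µM in medium with serum, accepting some peptide binding and degradation. Should untreated cells still look poor, test for mycoplasma and thaw a fresh vial.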